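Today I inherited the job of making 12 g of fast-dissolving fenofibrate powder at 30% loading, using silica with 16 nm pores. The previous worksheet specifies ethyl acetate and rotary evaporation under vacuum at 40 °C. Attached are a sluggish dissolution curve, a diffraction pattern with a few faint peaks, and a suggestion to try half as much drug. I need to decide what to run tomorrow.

The first thing I will change is the evaporation, which should run at 77 °C and atmospheric pressure. At 40 °C the solution probably saturates early, leaving crystals before the silica can take up the drug. Halving the loading would double the powder per dose without addressing that. I must also leave the pump off, since vacuum lowers the boiling temperature however hot I set the bath.

I need 3.6 g of fenofibrate dissolved in 150 mL of ethyl acetate, plus 8.4 g of silica. I will rotate at 50 rpm, vented, with the bath hot enough to sustain boiling. When I can see no liquid, I will go below 10 mbar for 30 minutes, then test for residual solvent.

This approach rests on laboratory work with a single silica, so I want a cool batch alongside. Both will get two hours of non-sink dissolution, with calorimetry and diffraction before and after storage. I will consider a lower loading only if the hot batch still falls short.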